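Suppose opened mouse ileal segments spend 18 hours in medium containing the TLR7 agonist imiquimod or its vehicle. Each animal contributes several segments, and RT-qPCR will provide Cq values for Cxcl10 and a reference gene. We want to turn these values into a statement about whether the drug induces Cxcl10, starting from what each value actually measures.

A Cq reflects transcripts in the material lysed. At plating, that material is one piece. By morning it is two populations, the wall and the villi that have fallen into the medium.

Let shed villi hold a share w of baseline target transcripts and respond F-fold, while the wall holds 1 − w and responds G-fold. Assume a stable reference and similar shedding in both groups.

Lysing the lifted segment measures G. Since F appears nowhere in that result, a wall with G = 1 reports no change however strongly the villi respond. It also supplies RNA and reference transcripts, so nothing looks amiss.

Lysing everything together measures about wF + (1 − w)G, which becomes 1 + w(F − 1) for an unresponsive wall. With hypothetical values of w = 0.05 and F = 7, a sevenfold induction reads as 1.3-fold. Measuring F therefore requires the villi alone. Moreover, F can be larger when the segment bears a Peyer's patch, so patch status must be held constant.

The procedure follows from this.

1. Pair 1-cm distal segments for drug and vehicle by animal and patch status.
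2. Harvest over ice, rinsing each segment gently with cold PBS.
3. Combine this rinse, a well rinse and all the medium, pipetting with a wide-bore tip.
4. Sediment the villi near 500 × g for five minutes at 4 °C, keeping the supernatant for protein analysis.
5. Lyse the pellet without delay, respinning after any wash, and homogenize the wall by itself.
6. Take ΔCq = Cq(Cxcl10) − Cq(reference). Then 2^−(drug ΔCq − vehicle ΔCq) estimates F from pellets and G from walls, once per mouse and segment type.

The assumptions need checking. The spin is not an established condition, so confirm villi microscopically and prolong it if recovery is incomplete. Unequal pellet RNA yield or integrity may signal altered shedding or survival. Nothing guarantees that F exceeds G for a new stimulus, so measure both. If both are near one, test earlier times and drug activity. In short cultures with little detachment, w approaches zero and the segment retains its villi.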